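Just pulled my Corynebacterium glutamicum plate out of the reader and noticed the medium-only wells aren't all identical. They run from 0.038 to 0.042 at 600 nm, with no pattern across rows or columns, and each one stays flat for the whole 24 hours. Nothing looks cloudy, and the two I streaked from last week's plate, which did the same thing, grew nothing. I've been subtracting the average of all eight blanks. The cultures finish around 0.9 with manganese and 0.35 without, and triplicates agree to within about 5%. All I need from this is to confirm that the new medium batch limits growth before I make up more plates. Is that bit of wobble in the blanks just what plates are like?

Yes, that's just what plates are like. A spread of 0.004 is ordinary variation from the plastic, fill volume and reader optics, and flat traces with clean streaks give you no reason to suspect contamination. Subtracting the average of the eight blanks is the right approach.

Your blanks sit within about 0.002 of their midpoint, while the difference with and without manganese is about 0.55, with triplicates agreeing well. The new batch clearly limits growth, so go ahead and make up the rest of your plates.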